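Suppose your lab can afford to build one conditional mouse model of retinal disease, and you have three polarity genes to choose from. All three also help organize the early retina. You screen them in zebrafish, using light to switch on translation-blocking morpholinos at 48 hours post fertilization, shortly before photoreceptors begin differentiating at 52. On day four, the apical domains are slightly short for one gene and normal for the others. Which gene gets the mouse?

You cannot choose yet, because your ranking may only reflect which protein disappears fastest. Stopping translation leaves existing protein at work, and depletion can take most of a day. Even ten hours of warning may produce almost no defect. Repeat the screen with the light at onset minus about 22 hours, which means 30 hours post fertilization, and confirm that the retina still forms its layers. That interval is an estimate from only a few genes, so stain for each protein at 52 hours before crossing any candidate off.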